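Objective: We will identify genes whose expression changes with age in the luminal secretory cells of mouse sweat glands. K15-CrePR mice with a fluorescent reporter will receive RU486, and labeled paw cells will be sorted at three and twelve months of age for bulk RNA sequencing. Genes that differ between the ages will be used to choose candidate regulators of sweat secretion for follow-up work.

Adult induction of K15-CrePR labels both luminal and myoepithelial cells in the mouse sweat coil. A shift in their proportions could therefore masquerade as a change in luminal gene expression. Samples will count as mixed, whatever the induction age, until shown otherwise.

We will first pilot RU486 on postnatal days 5–9, a window reported to give luminal-only labeling with LacZ. Because published outcomes conflict between laboratories, the pilot will use our colony, reporter and dose, with vehicle controls housed separately. On day 22, labeled cells will be counted in sections stained for K8 and p63. Acceptance requires good luminal labeling and negligible signal in myoepithelial cells and controls.

A failure with clean controls will prompt a retest at another dose or with another luminal driver. Labeled controls will prompt a new reporter or driver and a retest.

Accepted cohorts will receive no further RU486. As long-term selectivity remains untested, treated and vehicle animals will be stained at both harvest ages. Only cohorts that still meet the criteria will enter the luminal expression comparison.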